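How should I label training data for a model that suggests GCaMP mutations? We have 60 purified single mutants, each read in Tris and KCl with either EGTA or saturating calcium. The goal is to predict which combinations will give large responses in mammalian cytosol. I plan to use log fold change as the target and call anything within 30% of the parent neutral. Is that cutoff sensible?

Remeasure before choosing any cutoff, because some of your best mutations may be in the neutral bin. Your buffer omits magnesium, which at millimolar levels can make calcium-free GCaMP several times brighter without affecting the saturated state. Individual mutations can strongly change that sensitivity. It matters in cytosol, and a model cannot learn it from labels that never included it.

Run four wells per protein at equal concentration and cytosolic pH: EGTA and saturating calcium, each with no magnesium and with 1 mM free Mg²⁺, calculated with chelation included. Train on log(Fsaturated/Fcalcium-free) from the magnesium wells. Also record M, the EGTA signal with magnesium divided by that without, to see which substitutions protect the baseline. Applying the parent's M to every mutant would just preserve the old ranking.

Keep saturated brightness as a second target so that you do not select dim proteins. Only a handful of related sensors underpin this advice, so test some high and low scorers in your cells with ionomycin and a natural agonist before ordering combinations.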